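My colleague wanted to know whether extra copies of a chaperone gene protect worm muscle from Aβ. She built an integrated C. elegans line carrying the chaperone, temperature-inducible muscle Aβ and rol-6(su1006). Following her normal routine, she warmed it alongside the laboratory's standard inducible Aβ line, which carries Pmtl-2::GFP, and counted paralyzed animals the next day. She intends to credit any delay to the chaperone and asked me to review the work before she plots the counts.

Repeat the assay against a Roller line that expresses wild-type Aβ without the added chaperone, in the same temperature-sensitive smg-1 background. That was my main advice. One might expect rolling to hasten paralysis, but Rollers succumb later than intestinal GFP worms with the same Aβ construct. Her comparison could show a delay even if the chaperone does nothing. A Roller lacking Aβ would be no help, because it has no Aβ-induced paralysis to time.

I suggested this procedure.

1. Pilot the timing for each marker in use. Move synchronized third-stage larvae from 16°C to 25°C, and begin counts 12 to 18 hours afterward, repeating them every two hours. Begin near 12 hours for GFP lines so that their onset is caught.
2. Follow three populations of each genotype, with more than 100 worms in total, in each of at least three runs.
3. Plot the fraction still unparalyzed and read the time at which it reaches one half, T50. Within each run, calculate T50(chaperone Roller) minus T50(reference Roller).
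4. Collect worms about 24 hours after warming for an Aβ immunoblot. Add up monomer and oligomer signals over the entire lane and normalize to loading, because a line that makes less Aβ can also seem protected.
5. If possible, build an independent chaperone line marked with GFP and test it against the standard line. A true benefit should appear in both pairs.

I added that the Roller delay rests on a few integrated strains from one laboratory. Its cause is unknown, copy number or integration site could contribute, and it need not reflect healthier muscle. She can measure the gap in her own stocks by subtracting the GFP reference's T50 from the Roller reference's T50. She should expect a positive number, but she cannot use it to rescue her original comparison.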